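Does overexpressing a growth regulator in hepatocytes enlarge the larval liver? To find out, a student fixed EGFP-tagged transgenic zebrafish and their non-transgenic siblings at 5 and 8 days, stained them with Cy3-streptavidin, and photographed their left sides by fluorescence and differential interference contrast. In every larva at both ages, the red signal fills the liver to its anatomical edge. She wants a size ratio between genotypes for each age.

Trace the Cy3 outline in every larva, in both genotypes. The justification follows from how the signal arises.

Streptavidin binds biotin within hepatocytes, so the traced area equals the true projected area multiplied by the fraction that stains. A ratio between genotypes is correct whenever that fraction is the same in both.

This can fail when a transgene alters hepatocytes. With UHRF1 overexpression, for example, staining disappears between 5 and 7 days in transgenics alone. Those livers have to be traced by EGFP, once the two labels have been shown to agree at the earlier age.

Here the red signal reaches the anatomical edge in both groups at both ages. The stained fraction is therefore one throughout, and the Cy3 ratio estimates the true ratio directly. Changing labels would gain nothing.

Code the images to hide genotype, and outline each left lobe without gut or yolk. At each age, divide the mean transgenic area by the mean sibling area. Report this ratio of projected left-lobe areas with its confidence interval.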